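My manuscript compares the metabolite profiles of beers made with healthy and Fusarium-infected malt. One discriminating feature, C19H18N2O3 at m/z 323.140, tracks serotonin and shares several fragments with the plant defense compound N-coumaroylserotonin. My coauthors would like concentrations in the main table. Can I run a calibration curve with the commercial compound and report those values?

Compare the acyl fragment in your beer with that of the commercial compound before calibrating anything. Coumaroylserotonin produces m/z 147.044. The feature associated with F. culmorum-infected malt produces 131.050, the cinnamoyl ion. Subtracting that from the precursor leaves about 192.09, one oxygen more than serotonin. An oxygen on the opposite side of the amide bond leaves the total mass unchanged, and such an isomer can still share fragments and track serotonin. Your curve could thus describe the wrong substance.

Support for this reading comes from a narrow range of material, so test yours by adding the standard to a beer extract. Two peaks with different acyl ions exclude coumaroylserotonin as your feature.

If yours is the cinnamoyl compound, measure it with 323.1 → 131.05, optimized on the extract, and evaluate 103.05 and 77.04 for confirmation. Make sure this signal has the original feature's retention time and exceeds that in control beer. Tabulate relative responses, call it a putative oxygenated cinnamoyl-serotonin derivative, and state that the amine and its oxygen positions are unconfirmed.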